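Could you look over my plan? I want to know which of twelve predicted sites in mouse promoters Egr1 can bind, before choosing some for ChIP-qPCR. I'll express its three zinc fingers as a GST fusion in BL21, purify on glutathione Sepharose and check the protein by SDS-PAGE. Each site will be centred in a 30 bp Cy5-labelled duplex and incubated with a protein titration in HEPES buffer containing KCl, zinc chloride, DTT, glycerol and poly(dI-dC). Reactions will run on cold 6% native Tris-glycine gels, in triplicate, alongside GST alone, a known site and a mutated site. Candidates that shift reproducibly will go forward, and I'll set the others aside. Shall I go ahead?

The costly mistake here would be discarding a real site while the known site shifted and both negative controls stayed clean, since false positives still face ChIP-qPCR. So we need to look for something that could affect candidates differently from the controls.

Misfolded fingers would be invisible on SDS-PAGE, but we supply zinc and DTT, the Tris-glycine system contains no EDTA, and the known site tests activity directly. The three fingers carry Egr1's sequence recognition, and a 30 bp duplex leaves roughly ten base pairs on either side of its nine-base site, keeping a terminal dye well away.

Methylation is something those controls would miss. Egr1 sites often contain CpG, and our synthetic probes will be unmethylated whatever the promoters carry. However, these fingers tolerate CpG methylation well, so it is unlikely to reverse our calls. Chromatin access and partner proteins could change occupancy in cells, but we are asking which sequences can bind, and ChIP addresses occupancy next.

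A weak complex might fall apart during electrophoresis while the strong control survives. Cold gels and a protein titration reduce that risk, and losing the very weakest sites is a reasonable cost when choosing ChIP targets. Poly(dI-dC) could compete for some protein, but it lacks the Egr1 recognition sequence and is unlikely to hide a good site across the whole titration. In the other direction, GST dimerisation could flatter apparent affinity, though short probes with one site offer little scope for double engagement. General stickiness at high protein concentrations should also appear with the mutated probe.

I would go ahead as planned. I am fairly confident that none of these risks would materially distort the shortlist. There remains a small chance of setting aside a weak or partner-dependent site, which is acceptable for this purpose.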